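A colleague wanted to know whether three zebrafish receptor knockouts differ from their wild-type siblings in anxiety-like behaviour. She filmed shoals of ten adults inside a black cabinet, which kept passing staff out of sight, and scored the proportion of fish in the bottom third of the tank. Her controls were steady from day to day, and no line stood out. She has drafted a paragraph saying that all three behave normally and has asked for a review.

The recordings support only the statement that no extra bottom-dwelling was detected inside the cabinet. A cabinet offers shelter, and may remove the very exposure to which a mutant overreacts. A line that crowds the floor of a tank in an open room can look entirely normal when enclosed. Wild types may swim alike in both places, so her steady controls cannot validate the cabinet.

She should test all three lines in two arrangements, keeping the tank and water depth the same.

1. Stand the transparent tank uncovered on a table in the middle of the room, with a wide view. Use ceiling light of about 400 lux and a light panel 40 cm behind it. A box lined with white panels cannot be assumed to substitute.
2. For the enclosed recordings, block outside views with black panels around and above the tank. Provide constant overhead light inside, matching brightness where possible.
3. Let each shoal of ten acclimatise for five minutes, then film from the side for ten. Use fresh shoals or counterbalance the order.
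4. Average each shoal's proportions in the top, middle and bottom thirds. She should rescore her existing videos too, because some mutants gather near the surface only when enclosed.
5. With shoals as replicates, calculate D = mutant mean − wild-type mean in each setting, and test the interaction, D(exposed) − D(enclosed). Set shoal numbers from pilot variance.
6. Report a negative only if the intervals exclude a meaningful effect in both settings, and name those settings.
7. Confirm hits with an independent allele and exclude weakness with a swimming endurance test. Do not label surface-dwelling as low anxiety, since its meaning is unknown.

The evidence for masking is narrow, and shelter has not been separated from lighting and background. She can check her own lines by watching home tanks in exposed and covered positions and adding a single-fish novel tank test.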